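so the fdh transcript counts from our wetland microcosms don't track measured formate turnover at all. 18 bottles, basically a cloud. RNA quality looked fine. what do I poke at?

I'd first split the fdh counts by enzyme type and taxon. Some formate dehydrogenases consume formate and others make it, so a summed count can easily give a cloud. Drop misassigned molybdoenzyme relatives and the complex I subunit NuoG, which can pass as fdh even when it's in your database. Align every candidate gene of the metal-dependent type and require cysteine or selenocysteine at the metal-ligand position, leaving fragments that miss it unresolved. Then normalise to housekeeping transcripts such as rpoB, and replot, colouring by treatment and batch.

Next, look at the rates. Concentration changes only give net turnover, so you may need a short carbon-13 formate incubation. Take RNA from the same bottles at the same time, since transcripts last minutes and enzymes much longer. Also check that differences between bottles exceed your measurement error.

If it's still a cloud, formate supply may be setting the rate. Spike subsamples with excess formate and see whether those potential rates track better. With 18 bottles, you could also miss a modest correlation.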